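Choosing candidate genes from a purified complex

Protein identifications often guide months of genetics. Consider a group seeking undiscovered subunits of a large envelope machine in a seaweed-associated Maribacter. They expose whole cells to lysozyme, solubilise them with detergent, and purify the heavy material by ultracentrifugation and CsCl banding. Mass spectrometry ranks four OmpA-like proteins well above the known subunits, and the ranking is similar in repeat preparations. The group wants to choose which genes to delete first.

The list is not yet a sound basis for choosing genes. When several abundant proteins share a peptidoglycan-binding domain, they may be travelling on wall fragments that lysozyme failed to reach in whole cells. Such particles pellet and band with the machine every time, so reproducibility does not establish membership.

The remedy is to digest the wall once it is exposed and concentrated. Lyse washed cells in cold buffer containing 1% dodecyl maltoside, nuclease and protease inhibitors. Clarify at 10,000 × g for 25 minutes, then centrifuge at about 140,000 × g for 40 minutes. Resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, repeat the high-speed spin to leave released proteins in the supernatant. Band the pellet in CsCl and repeat the identifications.

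Because the benefit is known only qualitatively from one species, compare both orders on a divided culture. Prioritise proteins that remain with the known subunits, remembering that loosely bound partners may be lost.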